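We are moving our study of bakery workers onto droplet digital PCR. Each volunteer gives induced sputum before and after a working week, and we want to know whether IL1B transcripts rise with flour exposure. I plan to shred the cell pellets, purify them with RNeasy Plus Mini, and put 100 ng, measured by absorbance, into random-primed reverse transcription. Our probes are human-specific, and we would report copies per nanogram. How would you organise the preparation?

A hasty result could show IL1B falling when only the bacterial content had risen. Droplets count accurately, but your nanograms can include bacterial DNA, whatever the probe specificity. Sputum bacteria probably survive lysis and shredding, and the gDNA eliminator only captures released DNA.

Break them first. Give each million cells 350–600 µL of RLT Plus, allowing for liquid held by the beads, and vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. Spin at 12,000 × g for 1 minute, pass the supernatant through the eliminator, and purify the flow-through. Skip DNase, because clearance can take repeated digestions that damage RNA.

The evidence is limited and comes from stable COPD, so split a few of your pellets and extract with and without beads. Run universal bacterial PCR on RNA that has not been reverse transcribed, looking for the band to disappear. Test the polymerase without template first, as some enzymes contain bacterial DNA.

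Bacterial RNA will still contribute to absorbance, so report IL1B relative to stable human reference transcripts.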